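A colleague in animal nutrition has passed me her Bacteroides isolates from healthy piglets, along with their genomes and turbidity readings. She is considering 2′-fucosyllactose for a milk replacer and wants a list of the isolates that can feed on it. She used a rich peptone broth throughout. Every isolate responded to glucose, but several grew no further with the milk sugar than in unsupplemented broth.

Readings like these arise from a strain, a sugar and a broth acting together. Peptones supply background growth, and the sugar adds to it only if the necessary enzymes and transporters operate in that broth. Glucose cannot vouch for them. I know that Reinforced Clostridial Medium can conceal clostridial use that appears in yeast-Casitone. That evidence does not extend to Bacteroides, but it is enough for me to retest before rejecting anything.

I will grow the apparent negatives for 48 hours with 1% 2′-fucosyllactose in both her broth and yeast-Casitone. Each gets glucose, no-sugar and uninoculated controls, and a known consumer. I will check every supernatant by thin-layer chromatography, with substrate, lactose and fucose standards, and compare fermentation acids with the no-sugar cultures.

An isolate joins her list if substrate disappears alongside extra growth or acid in either broth. If it leaves the sugar intact in both while the reference consumes it, I will write "use not detected" and give the conditions. Before preparing a third medium for a GH95 carrier, I will check whether that fucosidase has a signal peptide and whether a fucosyllactose uptake system is encoded. Either would keep the medium under suspicion. None of this establishes use inside a piglet.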